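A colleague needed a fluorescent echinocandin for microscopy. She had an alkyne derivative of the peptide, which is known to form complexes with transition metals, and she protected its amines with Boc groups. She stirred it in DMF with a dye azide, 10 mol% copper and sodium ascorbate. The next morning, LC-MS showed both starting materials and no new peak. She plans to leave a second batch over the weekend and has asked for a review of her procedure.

The second batch should contain a copper ligand from the start. Boc groups mask the amines but leave many hydroxyls and amides close together, and these probably still trap copper. With ten peptide molecules for every copper ion, there may be no working catalyst left, however long she waits. I recommend this procedure.

1. Dissolve the protected alkyne at about 8 mM in DMF under argon, with two equivalents of azide.
2. Premix 0.2 equivalents each of copper(I) iodide and 2,2′-bipyridine. Add this mixture and 0.4 equivalents of sodium ascorbate. These loadings are starting guesses.
3. Run LC-MS after two hours at room temperature, and warm to 60°C if conversion is slow.
4. Confirm product before preparing to purify. Its neutral mass is the sum of the alkyne and azide masses. Look for singly and doubly charged ions, loss of alkyne, and dye absorbance in the new peptide peak.
5. Purify on C18 with 10–90% acetonitrile in water containing 0.1% TFA.
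6. Remove the Boc groups with concentrated hydrochloric acid and isopropanol (1:3) for two hours at room temperature, then repurify.

If it stalls again, she should couple the azide to a simple alkyne with and without her peptide present. Inhibition by the peptide points to catalyst trapping, whereas failure in both vials points to the reagents or oxygen. For trapping, she can compare small reactions containing more copper-bipyridine or another standard ligand, such as THPTA or TBTA.

The evidence for this remedy is thin, and results differ between laboratories, perhaps with the azide and conditions. Trapping is an inference, since bipyridine might also stabilize copper(I) or speed catalysis. A small ligand-free reaction alongside the new batch will show whether it matters for her substrate.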